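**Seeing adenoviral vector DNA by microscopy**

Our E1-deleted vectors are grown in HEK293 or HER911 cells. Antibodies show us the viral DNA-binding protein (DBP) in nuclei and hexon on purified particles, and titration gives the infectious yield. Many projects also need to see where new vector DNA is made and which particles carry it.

The usual approach is ethynyl-deoxycytidine (EdC) with copper-catalyzed azide detection, but in these lines the vector replicates without becoming usefully labeled. Better click conditions cannot reveal an absent label.

1. Use 5-vinyl-2′-deoxyuridine (VdU), which is incorporated. Pilot up to 50 µM in your producer line, comparing yield with unlabeled cultures.
2. Label from 16 to 20 hours after infection to image replication. For particles, label from 4 hours until harvest, since late DNA is preferentially packaged.
3. Fix, quench, and permeabilize cells to admit antibodies. Particles on polylysine need only fixing and quenching.
4. Immunostain DBP or hexon in far-red, leaving green for the probe.
5. Apply fresh 50 µM acridine orange–6-methyl-tetrazine (AO-6MT) in PBS for 4 hours at 37°C. Its intercalation into DNA accelerates the reaction, whereas ordinary tetrazine dyes have failed.
6. Confirm that signal coincides with DBP and exceeds that of probed, infected cells without VdU. Score hexon spots against identically stained unlabeled particles, because labeling may be incomplete.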